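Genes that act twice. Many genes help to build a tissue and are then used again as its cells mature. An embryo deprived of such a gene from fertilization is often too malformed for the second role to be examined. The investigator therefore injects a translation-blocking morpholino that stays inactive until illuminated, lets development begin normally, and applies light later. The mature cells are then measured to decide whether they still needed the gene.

A quick experiment, with light applied just before maturation, can wrongly declare the gene dispensable. Illumination only begins the knockdown. The freed morpholino must find its message, and previously made protein must disappear, so the cells may pass through the event with an adequate supply.

Allow nearly a day. Subtract about 22 hours from the onset of the event and begin testing there. For polarity proteins in zebrafish photoreceptors, which start differentiating near 52 hours post fertilization, this means illuminating at about 30 hours. A lead of ten hours generally does little. The chosen time may fall inside the stage you hoped to protect, but remaining protein probably sustains that stage for a while.

Try several times about six hours apart, and adopt the latest that yields a strong late phenotype in a properly organized tissue. Confirm that the cells still differentiate, and believe a negative result only if staining shows depletion at event onset.

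The 22-hour figure has a narrow basis. Short-lived proteins, and genes not yet expressed at illumination, may need far less.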